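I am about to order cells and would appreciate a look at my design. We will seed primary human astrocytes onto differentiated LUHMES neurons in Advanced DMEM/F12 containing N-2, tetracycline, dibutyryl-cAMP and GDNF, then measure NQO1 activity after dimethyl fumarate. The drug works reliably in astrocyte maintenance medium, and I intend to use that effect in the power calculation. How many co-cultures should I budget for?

Budget for a small medium comparison first, because your design is likely to give about 1-fold induction at any sample size. That neuronal base can drive astrocytic Nrf2 so high that Keap1-directed drugs add nothing. Leaving out cAMP or GDNF is unlikely to help, as the rise needs neither them nor the neurons.

1. Culture astrocytes alone in maintenance medium, your LUHMES medium and Neurobasal/B-27, using your planned density and timing.
2. Apply vehicle or 40 µM dimethyl fumarate for around 30 hours, keeping NQO1 readings linear.
3. Calculate B = test-medium vehicle / maintenance vehicle and F = drug / vehicle. Suspect saturation where B is high and F approaches 1.
4. Verify that any rise depends on Nrf2 by comparing Nrf2 and non-targeting siRNA.
5. Adopt a base that keeps B near 1 and retains F.

Neurobasal/B-27 is the leading candidate, on modest evidence from astrocytes alone with 20 mM added KCl. Pilot it in co-culture, check that the neurons differentiate, and power the study from that pilot's induction and variance.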